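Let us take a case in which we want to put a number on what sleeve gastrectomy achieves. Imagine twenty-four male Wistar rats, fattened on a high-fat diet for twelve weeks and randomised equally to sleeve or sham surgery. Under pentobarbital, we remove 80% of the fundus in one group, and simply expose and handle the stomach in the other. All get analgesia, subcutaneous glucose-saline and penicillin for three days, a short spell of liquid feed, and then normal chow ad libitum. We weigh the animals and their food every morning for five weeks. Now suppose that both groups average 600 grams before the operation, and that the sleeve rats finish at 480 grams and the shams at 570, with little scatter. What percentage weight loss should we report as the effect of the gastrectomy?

A rat in either group undergoes anaesthesia, laparotomy, a few sore days on liquid feed, and then chow that is less palatable and less energy-dense than its accustomed food. It eats fewer calories and draws on its fat, so the diet change could produce weight loss that gets credited to the gastrectomy. However, the sham rat lives through the same sequence. To explain the sleeve result, these shared experiences would have to cost 120 grams, and the shams show that they cost only 30.

On the scales each morning, the sleeve rat may also carry less food in its smaller stomach. That difference is roughly several grams, against a 90 gram gap. By five weeks, the injected fluid and acute surgical upset are long past, so the weight chiefly reflects body tissue.

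The sleeve rats lost 20% of their starting weight and the shams lost 5%. The effect to report is therefore an additional loss of 15% of preoperative weight, or 90 grams, at five weeks in rats returned to chow. Expressed against the final sham weight, the sleeve rats are 15.8% lighter.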